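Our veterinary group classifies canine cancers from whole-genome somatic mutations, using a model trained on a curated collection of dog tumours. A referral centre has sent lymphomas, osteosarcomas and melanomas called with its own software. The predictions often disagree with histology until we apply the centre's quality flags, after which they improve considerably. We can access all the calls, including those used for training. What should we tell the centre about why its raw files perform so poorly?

Telling the centre that its files are simply noisy could overlook one specific, traceable fault. A miscall tied to a particular sequence context recurs in dog after dog, and it can cost more accuracy than all the other bad calls combined.

Keep some dogs back for a final check. In the others, plot the 96 trinucleotide classes for flagged, unflagged and training mutations within each histology. Look for a surplus shared by all three cancers, then see whether those sites lie in stretches of one repeated base. Exclude only the flagged calls matching one suspect and classify again with the same model, averaging runs if it samples mutations. Repeat for each suspect. The improvement over raw files, divided by the improvement from applying every flag, is the fraction to report.

Carry-over from human to canine data is unproven, so confirm the strongest suspect in the reserved dogs and check that it beats excluding as many flagged calls of other classes. If none dominates, combine removals progressively. Continue applying every flag when making diagnoses.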